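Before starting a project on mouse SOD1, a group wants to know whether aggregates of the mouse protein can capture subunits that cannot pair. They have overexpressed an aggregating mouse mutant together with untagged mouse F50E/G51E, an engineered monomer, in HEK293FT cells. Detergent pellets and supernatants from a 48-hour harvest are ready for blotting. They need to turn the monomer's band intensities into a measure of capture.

A centrifuge collects insoluble protein whatever made it insoluble. Define the monomer's index as I = pellet signal / supernatant signal. A high I can indicate capture only if I would have been low without the mutant.

That premise fails here. Although purified F50E/G51E folds almost normally, untagged mouse and human versions become about as insoluble as the disease mutant A4V after 48 hours of overexpression in these cells. A heavy pellet is expected even with no capture.

It follows that you must first measure I for the monomer alone, beside wild-type and A4V standards, matching tag, cells, expression, timing and detergent. Imaging cannot substitute, since human monomer fusions look soluble even though the untagged protein pellets. Use appearance in the pellet as the readout only if the baseline is near wild type.

Otherwise, compare I with and without mutant at 24 and 48 hours. Each protein can alter the other's solubility, so there is no fixed background to subtract. A difference shows influence, while capture needs separate evidence of association. Interpret inclusions cautiously too, because mouse monomer fusions form their own.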